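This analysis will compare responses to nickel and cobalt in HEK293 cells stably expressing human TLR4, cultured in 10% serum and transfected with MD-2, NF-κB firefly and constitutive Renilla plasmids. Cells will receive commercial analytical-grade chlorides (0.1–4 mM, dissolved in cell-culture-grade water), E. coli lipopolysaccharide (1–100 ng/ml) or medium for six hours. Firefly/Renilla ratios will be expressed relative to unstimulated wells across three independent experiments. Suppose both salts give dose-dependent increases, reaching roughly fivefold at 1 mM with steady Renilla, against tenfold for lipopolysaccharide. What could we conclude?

If the interpretation proved wrong despite good controls, one explanation would be endotoxin in the salts, which neither medium wells nor Renilla would reveal. At 1 mM, the hexahydrate chlorides contribute about 0.24 mg/ml. Supplying even 1 ng/ml of lipopolysaccharide would require roughly four parts per million in the solid. Analytical grade does not certify low endotoxin, but that would be heavy contamination for two inorganic salts dissolved in cell-culture-grade water. It is unlikely to explain the responses.

A second possibility is that the metals reach NF-κB without TLR4, for example through oxidative stress. Every well expresses the receptor, so these controls cannot detect that route. Both metals can cause stress at millimolar concentrations, but it would have to generate most of a fivefold response within six hours. Steady Renilla argues against gross toxicity or a shrinking denominator, although it cannot exclude stress signalling. Since nickel and cobalt are both established activators of human TLR4 with MD-2, and the necessary components are present, receptor signalling is much the likelier source. Values at 4 mM deserve more caution if Renilla falls or precipitate appears.

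The supported conclusion is that nickel and cobalt both activate NF-κB dose-dependently in these cells, with similar responses at 1 mM that reach about half the fold induction produced by lipopolysaccharide. This most likely reflects genuine activation of human TLR4/MD-2 by the metals. It does not establish equal potency, which requires comparing the full curves, and the concentrations are nominal because serum binds both ions. To claim that this experiment itself demonstrates receptor dependence, add TLR4-negative HEK293 cells carrying the same plasmids, in which the responses should largely disappear.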